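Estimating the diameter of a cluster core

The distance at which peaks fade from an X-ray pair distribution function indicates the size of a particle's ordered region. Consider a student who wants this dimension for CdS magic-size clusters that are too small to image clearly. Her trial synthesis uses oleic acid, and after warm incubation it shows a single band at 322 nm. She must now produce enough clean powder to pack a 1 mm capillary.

She should substitute phenylacetic acid when making the cadmium precursor. With oleate, cleanup itself may create conventional quantum dots, extending the correlations and inflating the apparent diameter. Phenylacetate clusters appear more robust, though reports conflict, so she should compare crude and dried material for added long-wavelength absorption.

Drying does not lock in the isomer. Cooling to 15 °C can yield the 311 nm form, while 50 °C can restore the original. She should therefore dry, hold and promptly measure the powder at a temperature she has tested, then confirm the band's position.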